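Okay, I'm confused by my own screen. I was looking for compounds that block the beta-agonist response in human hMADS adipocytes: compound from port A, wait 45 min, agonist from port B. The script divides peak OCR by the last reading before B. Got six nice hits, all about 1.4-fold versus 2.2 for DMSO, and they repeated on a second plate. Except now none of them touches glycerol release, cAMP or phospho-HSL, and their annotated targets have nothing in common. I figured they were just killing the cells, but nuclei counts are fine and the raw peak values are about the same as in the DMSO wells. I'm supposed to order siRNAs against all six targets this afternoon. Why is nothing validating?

Hold the siRNA order. Your hits most likely raise basal OCR without blocking the agonist. Your script's denominator is read after 45 minutes with compound, so an unchanged peak with a roughly 1.6-fold higher baseline turns 2.2 into 1.4. That would repeat nicely while leaving cAMP, phospho-HSL and glycerol untouched.

1. Replot the raw traces today. Look for OCR climbing after port A, then divide both the pre-B reading and the peak by the reading before A. I expect the first ratio to be high and the second to match DMSO.

2. Test for mild uncoupling, the likeliest shared activity among compounds with unrelated targets. Inject oligomycin, then compound, then rotenone/antimycin A. A rise despite oligomycin suggests uncoupling, a rise prevented by it suggests increased ATP demand, and one surviving rotenone/antimycin is nonmitochondrial. Include cell-free wells to catch sensor interference.

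3. Rescore the whole screen against the pre-A baseline, flagging baseline shifts separately. Real blockers should lower the agonist peak, and you may have missed some that also lowered the denominator.

If you still want to pursue these six, run dose responses with a half-maximal agonist concentration, so that a respiratory ceiling cannot hide real inhibition. Include compound-only wells to follow the baseline shift, but keep scoring against the pre-A reading. Subtracting those wells assumes the compound and agonist effects add together, and can recreate the same false hits. Save the siRNAs for hits that survive rescoring, an independent assay and a structurally unrelated inhibitor of the same target.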